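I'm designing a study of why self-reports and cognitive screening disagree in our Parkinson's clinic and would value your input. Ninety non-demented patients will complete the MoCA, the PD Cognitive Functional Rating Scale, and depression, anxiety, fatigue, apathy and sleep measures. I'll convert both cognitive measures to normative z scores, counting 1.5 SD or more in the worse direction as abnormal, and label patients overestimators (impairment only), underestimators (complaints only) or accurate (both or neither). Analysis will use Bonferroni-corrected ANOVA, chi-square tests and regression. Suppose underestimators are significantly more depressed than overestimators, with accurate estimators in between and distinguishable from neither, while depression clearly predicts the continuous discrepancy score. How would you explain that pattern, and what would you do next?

Your categories are a coarse version of a continuous quantity, the gap between reported and tested cognition. If depression rises steadily as complaints outstrip impairment, the two discordant groups should differ most, with accurate estimators between them. Each adjacent difference would be roughly half the extreme one, and with 90 patients split three ways and a Bonferroni correction, it could easily miss significance. The regression retains the information lost at the cut-offs, so its clearer result is expected.

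One might wonder whether the accurate group distorts this, since it combines impaired patients who report problems with intact patients who report none. That mixture could shift its mean and widen its spread. To change your conclusion, however, it would have to affect the two findings that support it. The contrast between underestimators and overestimators includes no accurate patients, and the continuous regression never uses the group labels. Simply give the numbers of each kind in your descriptive table.

The likeliest explanation is that low mood makes people judge their everyday cognition more harshly. Depression may also cause real daily difficulties that a brief screen misses, or noticing early decline may lower mood. Measurements from one visit cannot distinguish these.

Next, I would make the continuous analysis primary, plot it, and estimate the depression coefficient alongside anxiety, fatigue, apathy and sleep. I would also model self-rated function from MoCA and depression together, to express how much more difficulty depressed patients report at the same test score. Follow-up with fuller neuropsychological testing could then show whether complaints ease as mood improves or precede measurable decline.

The pattern is a coherent, graded association: the more depressed patients are, the worse they rate their cognition relative to their performance. In clinic, complaints with a normal MoCA should prompt a mood assessment alongside continued cognitive follow-up.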